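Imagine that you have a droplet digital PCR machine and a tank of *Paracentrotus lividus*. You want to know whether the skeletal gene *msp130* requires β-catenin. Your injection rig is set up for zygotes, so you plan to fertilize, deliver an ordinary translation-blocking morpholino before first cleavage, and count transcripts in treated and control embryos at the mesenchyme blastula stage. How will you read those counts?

Most of you would check for animalization, then read unchanged counts as independence. But a morpholino released by light twenty minutes after fertilization animalizes most embryos while leaving skeletogenic transcripts near normal. Blocking before fertilization removes them. Whether zygote injection also spares them isn't established, and precise counting alone won't tell you.

So inject unfertilized eggs too, and compare. Confirm that this earlier group loses *tbr* and *foxA*. If *msp130* disappears, call it dependent. Reserve independence for unchanged counts and an unchanged staining pattern in that group.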